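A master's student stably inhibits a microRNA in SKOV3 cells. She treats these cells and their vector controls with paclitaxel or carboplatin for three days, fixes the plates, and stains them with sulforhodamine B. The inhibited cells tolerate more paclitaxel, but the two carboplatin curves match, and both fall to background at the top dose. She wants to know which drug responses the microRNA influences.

These curves arise from dye binding to the protein of all attached cells, including damaged cells that will die later.

**Question 1. Why might matching carboplatin curves mislead her?**

Carboplatin forms DNA adducts slowly, and death can follow days of arrest. That is the likely, unproven reason why large resistance can be invisible on day three. How often this happens is unknown.

**Question 2. Do the paclitaxel shift and the complete kill validate her timing?**

They do not. The shift validates it for paclitaxel alone, and rapid killing at the top dose says little about delayed death at lower doses. Close replicates would show only precision.

**Question 3. What should she do before concluding?**

She should perform at least three independent experiments with parallel 72- and 120-hour exposures, extending the dilutions downward. She can try 2,500 to 5,000 cells per well, checking that untreated cultures keep growing. After normalizing each line to its time-matched untreated wells, she reports IC50(inhibited)/IC50(vector) with each duration. Any late difference needs a growth-rate check and confirmation, for example by late PARP and caspase-3 cleavage.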